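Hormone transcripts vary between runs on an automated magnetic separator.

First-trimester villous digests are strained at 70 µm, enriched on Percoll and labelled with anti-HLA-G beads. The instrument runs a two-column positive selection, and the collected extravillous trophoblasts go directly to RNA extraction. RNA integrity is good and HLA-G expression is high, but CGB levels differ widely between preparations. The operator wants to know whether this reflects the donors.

**Likely cause.** The positive fraction may contain multinucleated syncytiotrophoblast fragments, each carrying much more RNA than a single cell. They label weakly for HLA-G, so extra column passes can simply capture them again.

**Diagnosis.** Hold the next output on ice and image a sample with Hoechst and transmitted light. Count and size several hundred objects, looking for large bodies with several nuclei inside one outline.

**Remedy.** Separate by size before extraction. Dispense the output thinly into a dish and lift out the fragments by micropipette under the microscope, retaining some as a reference. For outputs too large to pick, test a strainer near 20 µm, guided by your measurements. Straining is unvalidated and may cost you large trophoblasts, so examine both sides of the mesh. Recount, wash in cold PBS and lyse straight away.

**Confirmation.** The cleaned cells should retain HLA-G and MMP2 expression, with CGB well below the reference. Evidence on carryover across instruments is sparse, so log the fragment fraction for each run before attributing differences to donors.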